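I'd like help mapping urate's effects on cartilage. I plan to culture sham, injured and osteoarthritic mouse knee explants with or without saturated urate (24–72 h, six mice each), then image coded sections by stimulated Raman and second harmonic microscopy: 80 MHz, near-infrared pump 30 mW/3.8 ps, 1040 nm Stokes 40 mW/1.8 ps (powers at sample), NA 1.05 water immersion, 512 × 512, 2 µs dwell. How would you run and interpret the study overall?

Stimulated Raman and second harmonic imaging were established largely on hydrated, weakly pigmented cells and tissues. They rely on low near-infrared absorption and efficient heat removal, and second harmonic contrast also needs ordered structures such as fibrillar collagen. Wet, unstained cartilage meets these requirements well.

Laser damage could nevertheless mimic matrix disruption. The stated settings give roughly 0.4 and 0.5 nJ per pulse, with peak powers of about 100 and 280 W, well below those of routine femtosecond multiphoton imaging. Each pixel is exposed for 2 µs, and a frame takes about half a second. Heating should be a few degrees at most, whereas denaturing collagen requires tens of degrees. Damage is therefore unlikely, and imaging sections after culture cannot provoke a biological response. A repeat scan of one crystal-bearing field is a sufficient check.

Specimen preparation deserves more care, because urate crystals dissolve during aqueous fixation, decalcification and prolonged washing. This could erase small deposits, but is readily avoided by using undecalcified cryosections, mounted in urate-saturated buffer and imaged promptly. Controls should be mounted identically, which also reveals any deposition from the mountant.

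The study can proceed at the stated settings. Explants should be paired with and without urate within each mouse where possible, and compared at matched sites and times. Urate can be mapped near 630 cm⁻¹, with an off-resonance image and polarised light for confirmation, alongside protein Raman contrast and collagen second harmonic signal at fixed polarisation. Crystals can also generate second harmonic light, so urate-positive pixels should be excluded from collagen measurements. Greater deposition in injured or osteoarthritic explants would indicate that damaged matrix favours crystal formation or retention. Matrix changes beyond those in matched untreated explants can be attributed to urate exposure, although saturated medium alone does not guarantee that crystals formed.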